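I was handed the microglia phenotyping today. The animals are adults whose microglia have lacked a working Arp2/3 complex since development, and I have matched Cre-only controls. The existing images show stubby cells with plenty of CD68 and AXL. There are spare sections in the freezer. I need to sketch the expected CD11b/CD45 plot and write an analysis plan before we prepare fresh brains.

My instinct is to draw everything brighter, but I am borrowing that picture from inflammation. Nothing in these images measures CD45. Activation markers can climb while identity markers fall, and cells need not change equally.

I will therefore sketch two mutant clouds at low CD45, one near control CD11b and one well below it. Since the evidence behind that expectation is slim, I will treat it as a prediction to check.

What matters most is keeping the dim cells. I will gate viable CD45-positive singlets, dump CD3, CD19, Ly6C and Ly6G, and inspect every CD11b level before placing boundaries. A fluorescence-minus-one tube will show background. P2RY12 and TMEM119 could fall too, so neither will be mandatory. If two clouds emerge, each mouse gets a low/(low + high) value and both intensities for each cloud.

The spare sections can tell me whether the loss exists before dissociation. I will score CD11b among IBA1-positive cells, provided IBA1 agrees with nuclear PU.1 in both genotypes. Otherwise, parenchymal PU.1-positive cells will be my denominator.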